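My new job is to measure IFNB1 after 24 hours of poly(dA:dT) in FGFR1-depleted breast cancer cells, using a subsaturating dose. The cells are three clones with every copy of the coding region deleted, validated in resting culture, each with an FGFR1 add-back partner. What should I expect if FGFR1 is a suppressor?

Clonal quirks are the obvious worry, but three clones with their own add-backs cover that.

I do notice that the validation predates the stimulus. A loss that reverses during treatment can hide an effect by making the groups similar again. With shRNA, poly(dA:dT) can restore the silenced message within a day, for unknown reasons, so a null would need a target measurement at harvest.

Whatever the mechanism, though, restoring a message takes a gene to transcribe. These clones have none, so they will lack FGFR1 at hour 24 just as at hour zero.

I expect higher IFNB1 induction in the deleted clones than in their add-back partners. The resting validation is enough, and I'll stimulate and read IFNB1 as planned.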